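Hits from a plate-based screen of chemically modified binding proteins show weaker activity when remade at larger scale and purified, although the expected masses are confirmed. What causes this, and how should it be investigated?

The commonest cause is that the screen overestimated the hits. Selecting the best wells also selects favourable noise, and crude wells differ in protein concentration and contain leftover reagents. A correct mass confirms composition, but says little about folding, modification site or active concentration.

The quickest test is to remake a few hits in the original plate format and purify half of each. Run full dose responses on the crude half, the purified half and the large batch together, at measured protein concentrations. Include unmodified parent, a reaction mixture without protein, and purified protein spiked with that mixture.

- If the fresh crude sample is also weak, suspect selection noise, plate position or concentration errors. Check the original plate maps for edge effects, then rerank using replicates in randomised positions.
- If activity disappears on cleanup, and the blank is active or spiking restores it, residual reagent, metal or solvent is affecting the assay. Add a quench and plate desalting to the screen.
- If activity disappears on cleanup and spiking does nothing, purification probably removed the active species. Aggregates and crosslinked dimers can bind strongly through avidity, and a minor overmodified product may be more potent. Fractionate the crude reaction by size exclusion or ion exchange and assay the fractions.
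- If the small purified sample is active but the large batch is weak, scale-up has changed the protein. Compare monomer content, melting temperature and peptide maps, since misfolding, scrambled disulfides and positional isomers all preserve mass. If you added thiols to dehydroalanine, the gain might also depend on the D/L ratio at that residue, which mass cannot reveal, so assay each batch. Match the plate's concentrations, pH and timing, and avoid harsh elution or overconcentration. Pooling small reactions is a useful fallback.

Take the parent through the same process and express potency relative to it. If both weaken equally, the problem is handling or the assay, and the modification's advantage may be intact. Dilute pure proteins with 0.1% BSA or 0.01% Tween, because they are more readily lost to plastic than crude samples.

Before scaling up further hits, confirm them after cleanup with an independent method such as SPR or BLI.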